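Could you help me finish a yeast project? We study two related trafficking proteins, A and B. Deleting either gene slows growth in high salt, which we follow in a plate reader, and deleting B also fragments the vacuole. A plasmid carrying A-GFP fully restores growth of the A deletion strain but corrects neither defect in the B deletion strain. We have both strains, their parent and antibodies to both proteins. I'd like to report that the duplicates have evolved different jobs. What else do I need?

The experiment that matters most is to express A without GFP in the B deletion strain. An attached fluorescent protein can lower activity or obstruct a binding partner. The fusion may retain enough function for A's normal job and too little for B's, even when both are scored by growth in salt. Its success in the A deletion therefore cannot vouch for its failure in the B deletion.

1. Clone untagged A and untagged B with the same backbone and promoter as your fusion. Use plasmid selection, plus separately expressed GFP if you need to identify cells under the microscope.
2. Transform each deletion strain with empty vector, untagged A, untagged B or A-GFP. Include the parent with empty vector.
3. Immunoblot with your antibodies. Compare A and A-GFP using the antibody to A, so that you do not mistake a difference in dose for a tag effect.
4. Measure growth of independent transformants side by side. Compare each rescue with both its empty-vector deletion strain and the parent.
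5. Score vacuoles separately, and judge each direction separately. Restored growth need not mean restored vacuoles, and A replacing B need not mean that B replaces A.

If untagged A rescues the B deletion, report that A can substitute for that readout at that expression level. If it fails despite adequate expression and rescue of its own deletion, while B succeeds, you have evidence for a B-specific function.

The two forms of A may well agree. Evidence for this error is limited and its frequency is unknown, so the direct comparison is how you find out for your protein. Until then, write: "A-GFP complemented loss of A but not of B. Whether untagged A can replace B remains to be tested."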